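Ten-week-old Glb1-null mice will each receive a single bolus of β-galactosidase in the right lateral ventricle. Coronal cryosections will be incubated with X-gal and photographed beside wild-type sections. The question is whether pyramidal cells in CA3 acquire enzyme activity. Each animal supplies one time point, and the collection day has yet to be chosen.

Allow at least 48 hours before collecting, for the following reason. A neuron turns blue only after enzyme has left the ventricle, crossed tissue and accumulated inside it. Detection time is therefore roughly travel time plus accumulation time. Fluid turnover describes only departure, and uptake in culture omits travel, so both suggest too short a wait.

Expect mostly perivascular color through day one and hippocampal neuronal color around day two. An earlier blank therefore cannot establish failed delivery. Because this onset is only loosely established, check with another group at 72 to 96 hours.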